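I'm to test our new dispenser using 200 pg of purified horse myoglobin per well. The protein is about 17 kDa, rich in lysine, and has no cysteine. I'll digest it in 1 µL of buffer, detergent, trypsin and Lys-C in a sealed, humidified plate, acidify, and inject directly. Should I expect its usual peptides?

Evaporation is the first worry at this volume, but the sealing and humidity cover that.

I also notice that nothing here protects reactive groups, and peptides that end up linked or altered can slip past a search. Single-cell digests made this way can lose their cysteine peptides, probably through disulfides or oxidation. Dithiothreitol in the mix, followed by acid and no alkylation, can rescue them. Findings differ between labs, so with cells I'd check it against a plain mix.

But that loss needs cysteine, and my protein has none. There are no disulfides to open and no thiols to preserve, so a reductant would have nothing to recover. If the dispenser works, I expect the usual myoglobin peptides at similar intensities across the plate. I'll use the mix as planned and compare the wells.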